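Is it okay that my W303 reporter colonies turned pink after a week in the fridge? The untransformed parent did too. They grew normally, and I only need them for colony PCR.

Yes, that's fine, and they will work for colony PCR. Standard W303 carries the ade2-1 mutation, so when adenine runs low the cells accumulate an intermediate of adenine synthesis that turns into a red pigment. The colour deepens as plates age, including in the fridge, and the parent doing the same confirms that it comes from the strain background.

Take a barely visible amount from a colony edge, heat it in 20 µl of 20 mM NaOH at 95 °C for 10 minutes, spin briefly and use 1 µl of supernatant in a 25 µl reaction. Aim for a product under about 1 kb and run the parent as a negative control. If you get no band, dilute the lysate tenfold, since too many cells is the usual reason.

If you later measure fluorescence from these strains, grow them with extra adenine, around 100 mg/l, because the pigment raises autofluorescence.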